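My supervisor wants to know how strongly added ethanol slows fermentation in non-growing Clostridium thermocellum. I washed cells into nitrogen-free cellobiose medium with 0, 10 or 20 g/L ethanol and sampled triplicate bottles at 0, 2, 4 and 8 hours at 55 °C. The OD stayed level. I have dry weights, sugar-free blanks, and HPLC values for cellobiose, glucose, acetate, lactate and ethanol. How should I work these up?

A quick calculation from cellobiose disappearance alone would count released glucose as fermented sugar. Glucose release rises with added ethanol, so that shortcut could make the inhibition look weaker than it is. You already have the measurements to correct for it.

Your way of stopping growth is sound. Nitrogen-free medium becomes misleading in incubations lasting beyond about 24 hours, when fermentation can give out with plenty of substrate remaining. For those, you would supply urea and make sulfur scarce. You finished at eight hours, so proceed with the standard resting-cell analysis.

1. Plot each bottle's time course, and confirm that the bottles without added ethanol still had cellobiose and were making products through the final sample.
2. Find the change in each compound, in mmol/L, over 0 to 2, 2 to 4 and 4 to 8 hours.
3. Inspect the blanks for products made from internal glycogen, and subtract any appreciable background.
4. For each window, calculate fermented cellobiose = cellobiose consumed − (glucose released ÷ 2).
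5. Divide that value by dry biomass in g/L and by the window's length in hours, giving mmol per gram per hour.
6. Divide each product's increase by fermented cellobiose to get its yield. Treat ethanol yields cautiously in the spiked bottles, where you are measuring a small change against a large background.
7. Express each treated rate as a percentage of the untreated rate in the same window, with the variation among replicates. Keep the windows separate, because cells lose activity at 55 °C even without added ethanol.

Show glucose release alongside the rates, including for the untreated bottles, so your supervisor can distinguish sugar splitting from fermentation. State that the findings cover the first eight hours in nitrogen-free medium. There is no need to repeat the experiment with another means of arrest.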